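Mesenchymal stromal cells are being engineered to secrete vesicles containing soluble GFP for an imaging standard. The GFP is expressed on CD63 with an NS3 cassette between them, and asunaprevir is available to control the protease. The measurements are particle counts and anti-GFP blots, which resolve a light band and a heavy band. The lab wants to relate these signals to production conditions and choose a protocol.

Each fusion molecule has three possible histories. If cut before sorting, its GFP loses the anchor and rarely enters a vesicle. If sorted and then cut, it contributes to the light band, F. If sorted but never cut, it contributes to the heavy band, U.

With L = F + U as total loaded cargo, the cleaved fraction is c = F/(F + U). For N particles, useful loading is F/N = cL/N. Both c and F/N must be reported, since premature cutting can leave c high while L collapses.

Asunaprevir protects the anchor but holds c near zero. Washing would solve this only if cleavage resumed, yet purified vesicles gain no appreciable free cargo over 72 warm hours. Thus c is set by isolation. Uninhibited cutting appears slow enough to keep both c and L above zero.

Therefore, culture without drug, harvest at 48 hours, purify at 4°C and skip warming. Confirm that F resists proteinase K except in detergent.

These premises come from Cre in 293 cells, so test them here with a small 3 µM asunaprevir culture and a warmed aliquot.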